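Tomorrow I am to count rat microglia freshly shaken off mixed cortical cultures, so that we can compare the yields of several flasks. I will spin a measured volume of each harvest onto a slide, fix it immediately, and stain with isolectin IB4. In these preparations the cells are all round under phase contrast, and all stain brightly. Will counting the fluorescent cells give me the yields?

I would reach for Iba1 or CD11b if I needed totals from an intact mixed culture, where IB4 misses ramified microglia and rounding can masquerade as growth. My slides will contain only round, bright cells, so there is no faint, branched population to lose. Whatever makes ramified cells stain poorly has no bearing on this count. I will count the IB4-positive cells on each slide, divide by the volume loaded, and multiply by the harvest volume. The lectin is adequate here, and I will use it as planned.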